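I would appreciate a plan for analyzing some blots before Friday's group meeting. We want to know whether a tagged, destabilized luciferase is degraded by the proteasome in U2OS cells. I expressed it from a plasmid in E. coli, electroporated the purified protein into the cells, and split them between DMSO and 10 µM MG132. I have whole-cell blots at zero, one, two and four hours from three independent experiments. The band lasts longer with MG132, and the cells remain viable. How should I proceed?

You can analyze this as an ordinary decay experiment. MG132 blots become hard to read when the treated cells are making the protein from a transgene. Limited evidence shows that long, high-dose treatment can lower the transcript even under a constitutive promoter, so the band weakens when accumulation was expected. Your cells received purified protein. They have no luciferase transcript to lose, so that problem cannot arise and RT-qPCR would add nothing.

1. Quantify the bands within the linear range of detection, and normalize them to total protein.
2. Express each value as a fraction of its time-zero signal.
3. If the decay looks exponential, fit fraction remaining = e^(−kt) for each experiment and condition, and calculate the half-life as ln(2)/k. If the treated band barely declines, report a half-life longer than four hours.
4. Compare the paired rates across your independent experiments.

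On Friday, you can say that slower loss under MG132 supports proteasomal degradation. Afterward, confirm inhibition with a polyubiquitin blot and repeat with epoxomicin, which is more selective.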